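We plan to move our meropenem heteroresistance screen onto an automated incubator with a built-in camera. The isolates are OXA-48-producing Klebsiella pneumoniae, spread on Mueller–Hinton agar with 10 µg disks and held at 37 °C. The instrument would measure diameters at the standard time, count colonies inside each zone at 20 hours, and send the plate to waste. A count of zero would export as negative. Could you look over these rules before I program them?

In these organisms, colonies inside a meropenem zone can be invisible at 20 hours and present by 40, even with a susceptible diameter. Your waste rule would discard those plates before the camera had anything to count.

Export diameters and susceptibility categories on schedule, but make a zero count at 20 hours return "undetermined" and send the plate back to the incubator. Send a susceptible control strain along the same route. Image again at 40 hours in total and compare the pictures. Growth inside the control's zone should trigger a repeat run.

Flag new colonies as presumptively positive, with the time first seen. They may be a resistant minority, or ordinary survivors regrowing after the isolate's enzyme has depleted nearby drug, and a clear control cannot separate the two. A firm call needs species confirmation and a prompt meropenem MIC clearly above the parent's.

Even a second empty image does not exclude heteroresistance, so word that export as "screen-negative at 40 hours", and allow disposal of clear plates only then.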